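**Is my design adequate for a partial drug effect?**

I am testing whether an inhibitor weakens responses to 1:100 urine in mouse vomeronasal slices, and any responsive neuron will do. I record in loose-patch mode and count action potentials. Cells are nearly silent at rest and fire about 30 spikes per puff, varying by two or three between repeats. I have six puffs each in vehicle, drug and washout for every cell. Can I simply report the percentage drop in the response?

**Best answer**

Comparing urine responses before and during a drug is standard, and it fails when the readout is whole-cell current, because a few picoamperes leave partial block within the noise. That situation calls for a stimulus giving much larger currents. You, however, are counting spikes, which are clear and repeatable in your cells. A 20% drop is about six spikes, which your six repeats can resolve. Keep the urine, calculate 1 − (mean count in drug)/(mean count in vehicle) per cell, and check washout. Describe the result as inhibition of firing.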